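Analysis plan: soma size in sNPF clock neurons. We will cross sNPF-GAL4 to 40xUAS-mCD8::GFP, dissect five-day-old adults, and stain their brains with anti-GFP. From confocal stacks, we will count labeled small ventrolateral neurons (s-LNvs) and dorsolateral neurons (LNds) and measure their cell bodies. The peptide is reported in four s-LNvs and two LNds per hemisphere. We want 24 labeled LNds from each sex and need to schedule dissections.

A quick calculation from the peptide map gives six brains per sex, which would leave us far short. This driver rarely labels these cells detectably, even with a strong, stained reporter. We expect about zero in females and under 0.5 of each type per hemisphere in males. Those expectations rest on thin evidence from one line and do not establish a sex difference.

We will therefore pilot each sex, fixing around ZT20, twenty hours after lights-on. We will identify cells by Timeless and PDF staining before scoring GFP. Mushroom body labeling will confirm that the cross and stain worked.

Finding k cells takes about k/(2rf) brains, where r is positives per hemisphere and f is the countable fraction of hemispheres. If r were 0.25 and f were 0.8, our 24 LNds would require 60 brains.

If r is near zero, we will change drivers. With no positives in n brains, we will report 1 − 0.05^(1/n) as the 95% upper limit on the fraction of brains labeled, alongside animals, hemispheres, identified cells and positive cells.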